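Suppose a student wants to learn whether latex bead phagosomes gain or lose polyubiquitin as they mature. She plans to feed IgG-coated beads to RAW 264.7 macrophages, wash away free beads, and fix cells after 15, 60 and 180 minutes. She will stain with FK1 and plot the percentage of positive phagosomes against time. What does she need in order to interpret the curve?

Such percentages come from judging whether the rim of each internalized bead is brighter than the cytosol beside it. FK1 binds polyubiquitin throughout the cell, so every call depends on contrast.

**1. Does a bead without a ring necessarily lack polyubiquitin?**

No. If background concealed a coat, a simple count would miss it. One laboratory has described this for Legionella vacuoles in U937 and Kc167 cells, but findings vary, and other laboratories see those vacuoles in intact U937 cells. Whether it happens with beads has not been tested. She therefore needs a visible positive control before believing a negative.

**2. How should she check her assay?**

Alongside the beads, she can infect her macrophages for 1–2 hours with wild-type Legionella and with dotA mutants, which cannot translocate effectors. Mouse bone marrow-derived macrophages offer a reference, since most wild-type vacuoles stain there and dotA vacuoles do not. She should fix with 3.7% formaldehyde for 15 minutes, permeabilize with 0.1% Triton X-100, and stain intact cells, omitting FK1 from one coverslip. All images need the same unsaturated exposure. Crisp wild-type rings with essentially blank dotA vacuoles show that she can detect a coat of that strength.

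**3. What should she do if the check fails, and when can she draw the curve?**

Brightness without FK1 calls for better blocking or imaging. A faint cytosol with no control rings calls for checking the antibody, permeabilization and infection. If FK1 background covers the positive control, she can try staining compartments isolated from a postnuclear supernatant, treating all samples alike, though the extra handling may cost her fragile ones.

Until the controls separate, she should record recruitment as not assessable. Once they do, she should use that preparation, favoring intact cells, and plot at least 100 phagosomes per time point in each replicate.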